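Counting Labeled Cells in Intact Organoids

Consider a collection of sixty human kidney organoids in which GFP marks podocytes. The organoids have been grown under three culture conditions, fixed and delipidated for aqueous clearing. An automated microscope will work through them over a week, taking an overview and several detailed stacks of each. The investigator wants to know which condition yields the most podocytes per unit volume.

Such counts depend on cells remaining equally detectable all week. A compatible medium and weak illumination do not ensure this, because GFP also loses fluorescence during room-temperature storage. Organoids late in the queue may therefore seem poorly differentiated.

A useful safeguard is 1% (w/w) EDTP, an amine sold as Quadrol and distinct from EDTA. It typically brightens cleared tissue by somewhat less than half and slows fading, through an unknown mechanism.

Combine 1 g with 99 g of aqueous matching medium and verify the refractive index. Soak the organoids at 25 °C in the dark until transparent, renewing the liquid daily. Use this same mixture for any 2% agarose mount and for the imaging bath, since plain medium would leach the additive away.

Protection is incomplete, and its extent in organoids is uncertain. Before the main run, put spare specimens through the intended schedule with EDTP, without it, and without it at matched pH. Calculate retention as (final signal − final background) / (initial signal − initial background), taking initial readings after equilibration. Check organoid diameters too, and keep exposure low.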